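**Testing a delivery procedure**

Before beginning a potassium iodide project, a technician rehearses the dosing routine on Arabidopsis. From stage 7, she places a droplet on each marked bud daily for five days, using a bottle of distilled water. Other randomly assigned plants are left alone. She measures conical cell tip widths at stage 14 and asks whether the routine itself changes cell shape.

Reactive oxygen species are interdependent, so prolonged removal of one may increase another. Buds repeatedly supplied with potassium iodide can produce petals with less H2O2 signal and more superoxide signal. Shape changes in those petals cannot be credited to H2O2 depletion alone. The response is not consistent across laboratories and should be verified by staining for both species whenever that treatment is used.

The technician's droplets, however, contain only water. No scavenger has been supplied, and her question concerns handling. An ordinary comparison of widths answers it without either stain.

She should code the images to hide their groups and measure cells from the middle of the adaxial blade, always at the same distance below the apex. She then averages the widths for each plant and calculates the watered-bud mean minus the untouched mean, with a confidence interval. A narrow interval around zero indicates that the routine has little effect. A clear difference points to wetting or handling, which she should make gentler before the project begins.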